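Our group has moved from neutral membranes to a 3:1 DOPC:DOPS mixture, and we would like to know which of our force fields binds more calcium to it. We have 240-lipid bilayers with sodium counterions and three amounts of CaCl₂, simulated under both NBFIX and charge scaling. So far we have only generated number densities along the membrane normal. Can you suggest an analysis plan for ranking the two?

Base the ranking on direct calcium–oxygen contacts. Your densities cannot separate coordinated ions from water-wrapped neighbours at equal depth, and that short-range distinction is exactly what NBFIX alters.

Build an oxygen group containing all phosphates and ester carbonyls together with the DOPS carboxylates. Omitting the last would miss a site that calcium can prefer under NBFIX and could distort the ranking.

Call an ion bound when its nearest selected oxygen, allowing for periodicity, is closer than the first radial distribution minimum. This should be around 0.325 nm, but inspect both models. Divide the time-averaged number of bound ions by 240. Graph the six results against free calcium, taken as 55.5 M times the calcium-to-water ratio midway between periodic bilayers, and compare where the concentration ranges overlap. Measure contact lifetimes as well, making sure that ions come and go repeatedly.

Keep an open mind about the order. The weak binding of NBFIX on pure PC does not reliably extend to PS, where findings vary. Headgroup order parameters will not settle it, because these models describe the PS headgroup imperfectly.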